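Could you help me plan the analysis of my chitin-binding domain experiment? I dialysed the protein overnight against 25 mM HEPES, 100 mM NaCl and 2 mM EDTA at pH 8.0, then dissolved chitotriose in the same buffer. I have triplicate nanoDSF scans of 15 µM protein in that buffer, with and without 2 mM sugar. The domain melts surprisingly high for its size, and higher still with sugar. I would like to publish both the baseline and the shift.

You can work directly from the scans you have. With a surprisingly stable small domain, I would first consider accidental metal binding. It matters when zinc or a similar ion from reagents, equipment or the ligand is available to stabilise the folded protein, and it is checked by comparing melts before and after Chelex treatment. Your protein and sugar were both in 2 mM EDTA, a large excess over trace contamination, and the protein had all night to equilibrate. That already takes care of exchangeable metal.

Start by confirming that each scan has a single transition and that both sets used the same ramp rate. Read each Tm from the derivative of the 350/330 nm fluorescence ratio, then calculate a mean and standard deviation for each condition.

The mean without sugar is your baseline. Subtract it from the mean with sugar to obtain the shift. An increase well beyond replicate scatter supports binding, although it does not by itself give an affinity. Publish both numbers with the full buffer composition, concentrations and heating rate.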